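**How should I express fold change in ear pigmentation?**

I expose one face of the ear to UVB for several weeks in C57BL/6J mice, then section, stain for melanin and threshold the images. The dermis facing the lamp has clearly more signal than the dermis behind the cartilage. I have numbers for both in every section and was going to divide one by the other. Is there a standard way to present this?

**Best answer:** Take your denominator from sham-irradiated mice. In this model the shaded dermis loses melanin as the exposed dermis gains it, leaving the total about normal. Your ratio would combine the two changes. If the faces started equal and the total held constant, a ratio of 3 would mean only a 50% increase, paired with a 50% decrease.

Process matched shams alongside your treated ears, with identical thresholds. Trace dermis and epidermis separately on each face, record melanin-positive area per millimeter of ear, and average the sections within each animal. Call the treated dermal means E (exposed) and S (shaded), and the corresponding sham means E0 and S0. Present these with confidence intervals:

- E/E0 gives the change facing the lamp.
- S/S0 gives the change behind the cartilage.
- (E + S)/(E0 + S0) tells you whether there is any net gain.

Analyze the epidermis separately, since its total can really rise. The dermal pattern rests on one laboratory's work, so look at your own S/S0 before interpreting any within-ear ratio.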